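Why might a chemist hold back on heat or reagent? Fluorine can be measured by forming gallium fluoride in a furnace. Heat is essential, but beyond the optimum the signal declines and calcium interferes more, probably by capturing fluorine.

Lysine hydrochloride, used to stop glutaraldehyde cross-linking, forms coloured product fastest at an intermediate concentration. A large excess is slower, probably because of the accompanying salt. For different reasons, each process suffers from too much of something it needs.

**Exercise**

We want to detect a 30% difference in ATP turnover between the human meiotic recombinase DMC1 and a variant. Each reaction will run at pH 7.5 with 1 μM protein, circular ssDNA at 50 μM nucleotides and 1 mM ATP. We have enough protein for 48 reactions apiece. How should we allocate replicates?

**Solution**

Every replicate would inherit one very high input, and a process driven beyond its best setting underperforms reproducibly. Here DNA takes the place of heat or lysine. If the excess slows wild type disproportionately, replication will only measure a shrunken difference precisely.

In the related protein RAD51, activity peaks near three nucleotides per protomer and then falls, which can conceal a nearly twofold defect. For DMC1 this is only a suspicion. Spend 16 reactions per protein on duplicates at 0, 1, 2, 3, 4, 6, 10 and 30 μM nucleotides. A peak displaced toward more DNA calls for a binding assay. Otherwise, place the remaining replicates at the common peak or plateau, using the pilot's scatter to decide how many.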